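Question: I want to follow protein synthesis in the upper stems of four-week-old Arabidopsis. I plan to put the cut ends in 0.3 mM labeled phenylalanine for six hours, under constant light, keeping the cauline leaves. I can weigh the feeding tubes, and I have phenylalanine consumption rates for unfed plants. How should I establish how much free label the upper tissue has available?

Best answer: Tube weights give you a bulk figure, whereas you want one small part of it. Whatever you fail to subtract gets added to that part, and the smaller the part, the worse the distortion. Seaweed chemists run into this when they weigh a calcium precipitate as alginate, although other polysaccharides precipitate with it.

Your bulk figure covers label throughout the shoot, in every chemical form. Treat the unexplained portion as upper-stem precursor and you'll overestimate supply, making protein synthesis look too slow.

Expect the upper stem to hold just a twentieth to a thirtieth of the free label concentration in the lowest 2 cm, even though unlabeled pools match. The likely sink is basal lignification, which feeding itself seems to accelerate beyond your unfed rates. Rinse and extract the very segments you'll use for protein, starting with standards centered near 4 nmol/g. Measure both forms of phenylalanine at several times, and use labeled/(labeled + unlabeled) as your precursor enrichment.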